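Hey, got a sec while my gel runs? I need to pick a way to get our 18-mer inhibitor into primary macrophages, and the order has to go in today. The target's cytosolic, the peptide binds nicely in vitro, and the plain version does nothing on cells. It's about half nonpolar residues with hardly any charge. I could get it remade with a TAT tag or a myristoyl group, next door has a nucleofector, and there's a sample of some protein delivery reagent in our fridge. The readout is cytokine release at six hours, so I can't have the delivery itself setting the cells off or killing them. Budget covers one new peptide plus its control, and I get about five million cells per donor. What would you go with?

I'd order the TAT version, plus a TAT-tagged scrambled or nonbinding control. TAT's charge should help solubility, whereas myristoylation risks aggregation and membrane trapping. Put the tag on the end least involved in binding, and request at least 95% purity, acetate salt and endotoxin testing.

Try 1, 3 and 10 µM on 50,000 to 100,000 cells per well, preloading for 30 to 60 minutes in low serum before stimulating. Include both peptides without stimulus, and measure LDH release so toxicity doesn't pass for inhibition. Check that the tagged version still binds, too.

If it does nothing, suspect endosomal trapping and nucleofect your plain peptide alongside a mock pulse, though that costs cells and can activate them. The fridge reagent comes last, since many need charged cargo and can trigger cytokines themselves.

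Hydrophobic peptides dissolved in water can leave particles that lower activity and may trigger IL-1β. Evidence is mixed, so check your dilutions under the microscope. If you see particles, dissolve fresh powder in neat DMSO and match the vehicle.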